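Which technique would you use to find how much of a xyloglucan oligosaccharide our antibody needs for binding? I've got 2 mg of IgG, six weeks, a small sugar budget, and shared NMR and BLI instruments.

I'd use competition BLI, because it needs little antibody and the test sugars need no labels.

Load biotinylated xyloglucan onto streptavidin sensors. Preincubate about 10 to 20 nM IgG with each fragment, initially from 0.1 µM to 1 mM, and compare IC50 values from the initial binding slopes. Include antibody-only and unloaded-sensor controls. The smallest fragment that competes about as well as the parent is your answer.

Buy four to six fragments differing in length and side chains, with cellotetraose as a backbone control. If they cost too much, digest tamarind xyloglucan with endoglucanase and fractionate it. Competition ELISA works too if BLI time is scarce.

Reserve 1 mg for STD NMR if you need residue contacts, though tight binding can leave it silent.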